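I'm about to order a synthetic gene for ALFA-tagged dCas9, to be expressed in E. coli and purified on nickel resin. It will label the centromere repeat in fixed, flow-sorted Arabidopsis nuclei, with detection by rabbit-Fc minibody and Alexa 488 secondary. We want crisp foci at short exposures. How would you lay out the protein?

You're asking one molecule both to find a target and to carry handles for a detector. More handles can gather more signal, but may eventually interfere with the finding, so designers tend to add few. For dCas9, stopping at three ALFA tags per end would cost you about half your brightness.

The useful range is an empirical matter. With minibody and secondary, each doubling from three tags to twelve roughly doubles the signal. At twenty-four, labelling weakens and background rises, possibly because dCas9 suffers.

Order, from the N terminus, six ALFA tags, dCas9, six more ALFA tags and the histidine tag. Put five-residue glycine-serine linkers between copies to match the best tested version, but don't trade any copies for them, since short linkers alone give no measurable improvement. Totals between twelve and twenty-four are untested, so stay with six plus six.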